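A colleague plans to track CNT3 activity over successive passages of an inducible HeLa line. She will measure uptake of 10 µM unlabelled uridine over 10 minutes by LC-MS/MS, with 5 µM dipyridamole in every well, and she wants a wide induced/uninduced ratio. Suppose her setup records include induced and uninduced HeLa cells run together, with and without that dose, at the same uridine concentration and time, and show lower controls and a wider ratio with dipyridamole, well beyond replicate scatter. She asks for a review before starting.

The plan is sound, and the dipyridamole should stay.

The reason to look twice at this inhibitor comes from 293 cells with inducible human CNT3. When their uptake of unlabelled uridine is read by LC-MS/MS, 5 µM dipyridamole increases the control signal nearly fourfold and the induced signal about twofold. That halves the ratio, so 50 nM nitrobenzylthioinosine (NBMPR) is preferred there when a wide ratio matters. The penalty isn't established as a general feature of other cell lines, and a different setup is judged by its own side-by-side comparison.

Her records already supply that comparison, as the review shows step by step.

1. Confirm that both cultures were included. An induced signal by itself cannot show whether an inhibitor improves the ratio. She has induced and uninduced cells, each with and without dipyridamole.
2. Confirm that the conditions match the planned work. The cell line, substrate, concentration, inhibitor dose and incubation time are the ones she will use.
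3. Look at the control. The warning sign is an uninduced signal that rises proportionally more than the induced signal. Hers goes down, as a background inhibitor is meant to make it do.
4. Look at the ratio and the replicates. The ratio widens by more than the scatter, so the penalty is absent in her setup.

For the routine work, she should prepare induced and uninduced wells at each passage and give both 5 µM dipyridamole and 10 µM uridine for 10 minutes. She should then wash, extract and measure them alike, and divide the induced signal by the uninduced signal from that passage.

Changing inhibitors on the strength of what happens in 293 cells would mean setting aside direct evidence from her own line. She can begin the passage series with the protocol exactly as proposed.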